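What does it mean when a cell has no label? In young mouse cortex, people trace neurons that project to lower brain regions and call everything else forebrain-projecting. But small injections miss the earliest-born neurons, which land in the wrong class and can turn the apparent birth order upside down.

Or take a mouse heart just after infarction. A glowing reporter is meant to identify activated fibroblasts, yet most remain dark, probably because it takes time to catch up. Check it some days later and you would find little wrong. Both tools are credited with a completeness that they lack for certain cells or at certain times.

Now try this one.

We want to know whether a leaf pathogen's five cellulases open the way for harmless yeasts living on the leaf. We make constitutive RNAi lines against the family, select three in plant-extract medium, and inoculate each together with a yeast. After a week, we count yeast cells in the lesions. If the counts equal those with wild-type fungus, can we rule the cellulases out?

Again we're taking full coverage on trust, and whoever escapes can do the work of the rest. Think of an unsilenced gene as the missed neuron, and of our flask as the heart examined on the wrong day. Cellulases could still be feeding the yeast while we announce that they don't matter. So we can't exclude them.

Waiting helps with the heart reporter, but here we have to change the place of measurement. Genes silenced in culture can escape in the host, and even outstrip wild type, perhaps because family members regulate one another. Choose the lines in leaves, with the yeast present. Take at least three replicates early and at one week, measure all five transcripts against references specific to the pathogen, and claim only the genes that stay down.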